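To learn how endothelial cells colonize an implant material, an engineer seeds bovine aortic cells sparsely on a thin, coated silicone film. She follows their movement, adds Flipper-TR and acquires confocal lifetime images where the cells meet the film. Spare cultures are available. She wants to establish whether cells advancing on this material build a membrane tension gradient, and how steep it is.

**Question 1. Would a longer lifetime at the leading edge than in the interior establish a gradient?**

It would not. On glass, free upper membrane reads about 0.25 ns higher than attached membrane, and both contribute at the outline. This is the probable source of an elevated band 1–2 µm wide that occurs even at withdrawing edges and in adhered lipid vesicles. The band can contribute about as much as the entire migration gradient, roughly 0.2 ns. An upper–lower offset also occurs on silicone, though it has not been seen on hydrogels, so she should image both surfaces to measure it on her film. The convincing sign is an approximately linear fall continuing for 10 µm or more.

**Question 2. How should she obtain the steepness?**

She first labels front and rear sectors according to how the edges move. Within each, she averages lifetime in 0.5 µm steps of distance d from the nearest edge. The crucial step is to locate where the pooled rear curve stops falling and omit that same depth from the front, with 2–3 µm as a first choice.

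She then fits τ(d) = a − G·d to each cell's remaining front profile, ending at 10–12 µm or at any earlier plateau in the pooled data. She holds this range fixed across conditions and reports G, expecting about 0.01–0.02 ns/µm for persistent movement. For asymmetry alone, she can subtract the means of matching 10 µm deep front and rear regions, whose bands largely cancel.

**Question 3. How can she tell whether the answer is trustworthy?**

The fitting range has not been benchmarked, so it needs controls. The rear should have almost no slope within it, and trimming an extra micrometer should scarcely affect G. Treating a spare culture with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide should erase the extended fall and preserve the band. Even then, G remains approximate, because a thin lamellipodium may blend both membranes beyond the cutoff.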